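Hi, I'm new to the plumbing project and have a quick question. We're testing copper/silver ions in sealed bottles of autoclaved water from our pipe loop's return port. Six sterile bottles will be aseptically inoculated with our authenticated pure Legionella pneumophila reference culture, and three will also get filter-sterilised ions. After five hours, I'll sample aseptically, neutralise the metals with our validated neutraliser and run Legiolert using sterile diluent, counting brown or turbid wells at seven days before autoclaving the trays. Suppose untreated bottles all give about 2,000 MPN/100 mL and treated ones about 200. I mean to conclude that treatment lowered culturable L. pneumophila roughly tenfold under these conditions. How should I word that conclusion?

The claim depends on brown or turbid wells meaning the same thing in both sets of trays. Other waterborne bacteria can sometimes produce Legiolert positives, and with raw loop water that could distort both arms unnoticed. Here the water is autoclaved, the bottles, ions and diluent are sterile, and the inoculum is an authenticated pure culture. There is no credible second organism, so confirming the identity of positive wells before discarding the trays would add little.

The treated samples also carry metals into the assay, where continued killing over seven days could exaggerate a five-hour effect. Your validated neutraliser addresses exactly that. Colour or cloudiness from the pipe water is an unconvincing explanation as well: both arms share that water, and a dissolved interferent would tend to affect wells throughout a tray, rather than yield countable results tenfold apart. Metal-injured cells might survive without growing, but your word “culturable” already allows for them.

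Both groups spend the same five hours in bottles, so ordinary die-off and wall attachment are accounted for by comparing treated with untreated. Individual MPN estimates are imprecise, but a tenfold separation repeated across three bottles per group is well beyond ordinary counting error. Autoclaving can shift pH and precipitate minerals, changing how much metal is available, and bottles lack the loop's biofilm. Those points limit extrapolation to working plumbing, which you are not proposing.

Your conclusion is sound, and I would report it confidently: “In autoclaved pipe-loop water under these bottle-test conditions, five hours of copper/silver treatment lowered culturable L. pneumophila approximately tenfold (about 1 log10) relative to untreated controls, at about 200 versus 2,000 MPN/100 mL by Legiolert (three bottles per group).”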